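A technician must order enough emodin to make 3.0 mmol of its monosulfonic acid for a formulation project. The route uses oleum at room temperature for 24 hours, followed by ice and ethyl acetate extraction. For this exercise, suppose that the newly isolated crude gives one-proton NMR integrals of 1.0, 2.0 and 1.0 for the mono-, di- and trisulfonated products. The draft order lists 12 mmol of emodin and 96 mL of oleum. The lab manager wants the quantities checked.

**1. What must be done before these integrals are used for ordering?**

Stir the unneutralized crude in acetonitrile/hexane for about three hours at room temperature, then measure again. Emodin's extra sulfonic acid groups come off under these conditions. The formula xᵢ = (Iᵢ/nᵢ)/Σ(Iⱼ/nⱼ), using integrals I and proton counts n, gives 25% mono product initially, but that figure is temporary.

**2. Should the budget write off the disulfonated half?**

It should not. Although reactivity rankings might suggest that only the trisulfonated compound would react unheated, both convert to the same monosulfonic acid, and no disulfonated isomer survives. Confirm the gain at one and three hours against an internal standard, including both solvent layers and any solid.

**3. What quantities are reasonable?**

Allow for isolating about three quarters of theory after silica chromatography in 10:1 ethyl acetate/ethanol. That requires 3.0/0.75 = 4.0 mmol of emodin, about 1.1 g, and 32 mL of oleum, a third of the draft order. Experience with this route is limited, so add a margin and confirm recovery on a small batch.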